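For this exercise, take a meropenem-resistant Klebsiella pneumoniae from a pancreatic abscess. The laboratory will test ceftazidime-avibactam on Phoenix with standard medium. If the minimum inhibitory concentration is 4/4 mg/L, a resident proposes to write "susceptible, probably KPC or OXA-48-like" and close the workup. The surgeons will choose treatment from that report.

**1. What does the resident's reasoning overlook?**

It assumes that metallo-β-lactamases (MBLs), which avibactam cannot inhibit, always give resistant readings. On Phoenix, some Enterobacterales with working MBLs test susceptible, and supplementing the broth with zinc makes most of them test resistant. Broth microdilution misses some producers too.

**2. Would finding an NDM gene prove that low zinc caused this reading?**

No. Some susceptible carriers have a broken gene, and the high susceptibility rates in certain collections of NDM-positive K. pneumoniae remain unexplained. Check activity by incubating 10 µg meropenem disks for four hours in tryptic soy broth suspensions with and without 5 mM EDTA, then for 18 hours on E. coli ATCC 25922. A small or absent zone that grows by at least 5 mm with EDTA indicates a working MBL.

**3. What should decide the report?**

PCR for NDM, VIM and IMP should come before release. If it is negative, report susceptible, within the assay's coverage. If it is positive, flag the reading as unreliable, alert the surgeons and keep the flag regardless of activity.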